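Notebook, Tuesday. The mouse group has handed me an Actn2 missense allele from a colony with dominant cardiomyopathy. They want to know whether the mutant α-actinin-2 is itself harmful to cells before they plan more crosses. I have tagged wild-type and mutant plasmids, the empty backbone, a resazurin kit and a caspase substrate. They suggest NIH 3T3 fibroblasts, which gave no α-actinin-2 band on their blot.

I should run all three plasmids both with and without knockdown of the fibroblasts' own actinins. That blank lane says nothing about α-actinin-1 and α-actinin-4, which also crosslink actin. If adding normal α-actinin-2 overloads the cells, my reference will be toxic too, and I could dismiss a harmful mutant because it looks no worse.

First I'll measure both paralogs in our 3T3 stock, and in mouse cardiomyocytes if I can get some. I'll target what is plentiful in the fibroblasts. The siRNA dose needs care, because these cells use actinins for adhesion and the backbone wells get no replacement. Those wells have to stay attached and healthy.

That gives me six conditions: backbone, wild type and mutant, each under control or paralog siRNA. The siRNA goes in first and the DNA follows 24 hours later. After an overnight incubation and a day of recovery, I'll read resazurin and caspase. Spare wells will go on a blot to show that depletion lasted and the tagged proteins match. I'll also repeat with independent siRNAs.

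Every signal gets divided by the backbone signal from its own siRNA group, so the cost of knockdown isn't blamed on a construct. Then I'll test the construct-by-siRNA interaction across separate experiments. Does depletion open a gap between mutant and wild type?

A mutant that is simply dead should resemble backbone. One that still kills when wild type has stopped points to a toxic gain of function. If both still kill, I'll recheck depletion and titrate the DNA.

I know of little evidence on how widely this masking occurs, and altered pairing between paralogs could matter as well as total activity. Before calling it, I'd want mutant cardiomyocytes compared with corrected ones, and rescue when the mutant protein is lowered.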